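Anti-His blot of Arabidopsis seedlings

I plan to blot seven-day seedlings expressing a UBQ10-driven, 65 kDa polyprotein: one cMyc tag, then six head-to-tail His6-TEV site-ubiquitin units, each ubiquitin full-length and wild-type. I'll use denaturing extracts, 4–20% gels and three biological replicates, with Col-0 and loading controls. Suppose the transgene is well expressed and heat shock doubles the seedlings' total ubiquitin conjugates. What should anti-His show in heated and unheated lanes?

The pattern depends on what happens to the polyprotein after translation. Plants normally make ubiquitin as head-to-tail precursors, which deubiquitinases rapidly cut after each Gly76. The same processing here would release His6-TEV-ubiquitin monomers of roughly 10–11 kDa, with the first slightly larger because it carries cMyc. No TEV protease is supplied, so the His tags stay attached.

The tags could conceivably block cleavage or conjugation. However, the processing enzymes mainly recognise the ubiquitin fold and C-terminus upstream of the cut, and they tolerate most following residues, including histidine. Conjugation also uses that intact C-terminus and accepts small N-terminal tags. A dominant 65 kDa band would require cleavage to fail at all five junctions, which is unlikely with wild-type units.

Tagged ubiquitin also competes with the native protein and may be used somewhat less efficiently. That would affect both treatments, so it might alter the exact fold change but should not remove the heat response.

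Unheated transgenic lanes should therefore show free tagged ubiquitin near 10–12 kDa, possibly as a doublet, some short-chain bands and a smear of conjugates extending to high molecular weight, with little or no intact 65 kDa precursor. Heated lanes should show a stronger smear, roughly doubled and most obvious near the top, probably with a weaker monomer band as the free pool is consumed. Total His signal need not double, since heat largely redistributes existing tagged ubiquitin. Col-0 should show only background bands under either condition.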